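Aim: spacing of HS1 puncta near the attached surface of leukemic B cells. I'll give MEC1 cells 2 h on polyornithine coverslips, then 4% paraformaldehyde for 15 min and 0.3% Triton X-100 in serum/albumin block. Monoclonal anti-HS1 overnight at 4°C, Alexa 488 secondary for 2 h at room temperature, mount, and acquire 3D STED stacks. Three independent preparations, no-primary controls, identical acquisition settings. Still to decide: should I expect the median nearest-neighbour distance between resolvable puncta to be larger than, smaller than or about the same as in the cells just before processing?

Nearest-neighbour spacing changes if processing creates puncta, removes them or moves them relative to one another.

Antibodies could create puncta, because a bivalent primary and a secondary can gather mobile molecules into patches, which no-primary controls would not reveal. However, shifting the median would require a substantial share of HS1 to remain free to travel tens to hundreds of nanometres. That is a real concern for lightly fixed membrane components, but HS1 is a cytoplasmic, actin-associated protein that should be well crosslinked to its surroundings before any antibody arrives. Triton will tend to wash out whatever remains unfixed. The antibodies add roughly 10–20 nm around each epitope, slightly enlarging puncta while leaving their centres essentially in place.

Shrinkage is the other plausible influence, since a hardening mountant can flatten cells considerably. It would matter if nearest neighbours commonly lay above one another. Near the attached surface, though, they lie mostly side by side in a thin cortical layer, whose lateral dimensions are held by adhesion to the glass. Lateral changes of roughly a few percent are more likely than a large contraction.

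The median spacing should therefore be about the same as just before processing, for puncta resolvable at the same resolution. This applies to the layer next to the coverslip in cells that have already adhered for 2 h. Distances extending well up into the cell would be more sensitive to the choice of mountant.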